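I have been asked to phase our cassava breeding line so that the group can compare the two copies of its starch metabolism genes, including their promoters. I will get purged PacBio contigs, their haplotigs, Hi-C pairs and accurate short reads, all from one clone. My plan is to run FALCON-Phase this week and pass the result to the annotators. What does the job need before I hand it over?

I need to show that what went in came out. Default placement clips ends that fail to align, so alleles could disappear along with tens of megabases. One cassava assembly is the only precedent, and ours may behave differently. I'll sum primary and haplotig lengths and run Merqury on the input and the unzip-style output, tallying unplaced haplotigs apart. If length and heterozygous k-mers hold, or only redundant sequence goes, I'll hand over the default. If unique k-mers leave with the clipped ends, I'll make coords2hp.py keep entire haplotigs and see those k-mers restored before anyone annotates.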